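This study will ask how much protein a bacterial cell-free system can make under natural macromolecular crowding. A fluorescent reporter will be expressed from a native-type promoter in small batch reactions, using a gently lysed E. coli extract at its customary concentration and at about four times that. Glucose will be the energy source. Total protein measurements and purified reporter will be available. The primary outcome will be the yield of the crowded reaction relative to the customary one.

The primary comparison will be made only after nucleoside triphosphates (NTPs) have been titrated in the crowded reaction. In BL21 freeze-thaw extract expressing superfolder GFP from a σ70 promoter, the NTP optimum rises with extract concentration, and standard levels leave dense reactions far below dilute ones. We expect similar behavior here, in which case an unchanged recipe would understate what crowded extract can do.

1. We will record extract concentration as final protein content, excluding RNA.
2. We will define 1× NTP as 1.0 mM each of ATP and GTP with 0.67 mM each of CTP and UTP.
3. Crowded reactions will receive 1× through 6× in unit steps. The doubling that suits creatine phosphate cannot be assumed for glucose, as energy sources have different optima.
4. Customary reactions will receive 1×, 2× and 3×. The 1× reaction will be the benchmark, and we expect the higher doses to inhibit.
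5. A further crowded 1× reaction will contain less magnesium. Faster nucleotide depletion is the favored account of the loss, but added NTPs might also act by binding excess magnesium.
6. Dense extract autofluoresces strongly, so we will resolve unboiled samples by SDS-PAGE and quantify the band against purified reporter, after confirming that it stays fluorescent in the gel.

If extra NTPs raise crowded yield, we will adopt the lowest dose that reaches the maximum. If reduced magnesium alone restores yield, we will treat magnesium balance as a contributor and carry that recipe forward too. If only NTPs help, depletion will remain our preferred interpretation. If neither helps, we will retain 1× and report any deficit without assigning it to crowding.

We anticipate little or no gain over the benchmark even after tuning. The reported outcome will be the best crowded yield divided by the benchmark yield, with both recipes stated.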